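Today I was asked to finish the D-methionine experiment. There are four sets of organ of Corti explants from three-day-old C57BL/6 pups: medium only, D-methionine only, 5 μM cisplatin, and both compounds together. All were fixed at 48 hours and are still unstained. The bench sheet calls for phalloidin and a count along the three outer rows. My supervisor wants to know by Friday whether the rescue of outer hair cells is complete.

The word "complete" makes a few percentage points matter. Tidy rows would not settle it, because cisplatin can take away a cell's body and leave its bundle, even its cuticular plate, in position. My rough expectation is one cell in fourteen. With gentamicin it would be more like one in fifty, and the bench sheet would do. Here I must see a body for every survivor I claim.

First, I will add anti-myosin VIIa to the staining for all four sets so that the bodies are visible.

Second, I will measure each explant and mark 220 μm windows at 20% and 80% of its length. Damage can vary along the cochlea, so each position gets its own analysis.

Third, I will take confocal stacks spanning the bundles and the full depth of the bodies. I must scroll through the slices, since a maximum projection could hide an empty space behind an adjacent cell.

Fourth, I will keep three tallies: connected bundle and body, orphaned bundle, and body with no bundle. The first is my intact count. The third may include injured survivors, so I will show it separately.

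Fifth, I will work out survival as 100 × a set's mean intact count / the medium-only mean intact count.

Sixth, I will check how far the surface would have misled me. With d as orphaned bundles divided by all bundles, intact survival is bundle-based survival × (1 − d for that set) / (1 − d for medium only). Supposing the rescued set looked perfect but had a d of 0.05, with none in controls, it would really be 95% intact. I need my own d values, because my rough expectation has little evidence behind it and may not hold with a protectant.

On Friday I can say how many cells were intact at fixation. Whether they worked, or would have lasted, remains open.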